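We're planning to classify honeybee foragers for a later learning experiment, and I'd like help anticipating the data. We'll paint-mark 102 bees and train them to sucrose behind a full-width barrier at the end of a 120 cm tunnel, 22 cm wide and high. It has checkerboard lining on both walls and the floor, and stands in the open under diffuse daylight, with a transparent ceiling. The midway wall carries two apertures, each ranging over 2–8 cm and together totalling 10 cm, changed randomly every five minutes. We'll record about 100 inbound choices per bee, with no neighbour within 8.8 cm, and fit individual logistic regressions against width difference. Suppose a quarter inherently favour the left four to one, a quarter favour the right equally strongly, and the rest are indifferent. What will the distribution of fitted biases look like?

Each regression separates attraction to the wider aperture (the slope) from side preference at equal widths (the intercept). Four-to-one preferences give intercepts of ±1.39 log-odds, and 100 choices give standard errors of roughly 0.2–0.35.

Uneven lighting or geometry could favour one side, but diffuse daylight, matching walls and randomised apertures leave little scope for that. Any shared pull would also shift everyone together without creating opposite groups.

Expect three peaks: about 25 bees near −1.4, about 51 near zero and about 25 near +1.4, corresponding to 20%, 50% and 80% right choices. Overlap should be slight, so cut-offs at ±0.7 will classify all but a few bees correctly.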